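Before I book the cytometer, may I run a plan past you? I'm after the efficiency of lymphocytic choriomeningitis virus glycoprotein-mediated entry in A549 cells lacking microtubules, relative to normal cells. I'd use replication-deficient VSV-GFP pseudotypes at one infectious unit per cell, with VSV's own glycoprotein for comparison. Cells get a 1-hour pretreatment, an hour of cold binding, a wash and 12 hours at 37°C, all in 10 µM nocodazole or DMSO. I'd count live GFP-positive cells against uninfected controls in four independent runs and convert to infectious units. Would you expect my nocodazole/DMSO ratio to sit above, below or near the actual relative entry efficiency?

What I'd be counting is cells in which a VSV core reached the cytosol and made enough GFP to cross a gate. So if entry were untouched, could nocodazole still lower that count? It could by impairing core transport or replication, but VSV carries its own polymerase, works in the cytoplasm and expresses strongly without intact microtubules. After 12 hours, positive cells should be far above background, so modest dimming would lose few. A large post-entry effect would also show up with the VSV glycoprotein particles, which share the core.

I also wonder about mitotic arrest, since roughly half the treated cells could be rounded by harvest. Most entry happens in the first few hours, however, before many have accumulated, and arrested cells can still express VSV genes. I'd pool floating and attached cells so that they aren't lost.

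I'd expect your ratio to sit near the actual relative entry efficiency, understood as cumulative productive entry, since a short delay could be made up within 12 hours. Convert each positive fraction f using −ln(1 − f) before dividing, as about 63% positive at one unit per cell is already outside the linear range, and report the VSV glycoprotein ratio alongside it.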